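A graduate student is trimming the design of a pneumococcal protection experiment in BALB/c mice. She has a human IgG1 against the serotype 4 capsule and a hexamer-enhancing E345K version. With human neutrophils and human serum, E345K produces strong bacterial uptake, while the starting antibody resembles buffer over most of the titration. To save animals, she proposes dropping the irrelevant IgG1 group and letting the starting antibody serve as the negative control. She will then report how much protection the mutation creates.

Question 1. Do her data justify that control?

No. They describe activity with human complement, whereas her animals have mouse complement. A wild-type IgG1 that seems nearly inactive in human serum can support phagocytosis in mouse serum and protect mice. If both groups survived, she could not tell whether both antibodies worked or the challenge was too mild.

Question 2. What should she measure before settling the groups?

She should add 2.5% BALB/c serum to her assay, beside 2.5% pooled human serum depleted of IgG and IgM. Human neutrophils work with this little mouse serum, so she should increase it only if a positive control scarcely exceeds background.

After confirming equal binding, she titrates both antibodies twofold from about 8 µg/mL. She opsonizes fluorescent challenge bacteria for 20 minutes at 37°C, adds one neutrophil for every ten bacteria, shakes for 30 minutes, and fixes. Each serum requires wells without antibody, wells with irrelevant IgG1, and both candidates in heat-inactivated serum (56°C, 30 minutes). Heating should remove complement-dependent uptake, and confocal microscopy confirms ingestion.

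For each serum, she divides the wild-type concentration by the E345K concentration producing the same mean neutrophil fluorescence, giving a lower bound if the wild type falls short. She keeps the values unnormalized so that any wild-type gain in mouse serum stays visible. The mouse curves inform her animal design. The human curves, confirmed in 5% normal human serum, inform clinical promise.

Question 3. Which groups does she need, and what should she expect?

She needs irrelevant IgG1, E345K, wild type at the same dose, and wild type at about three times that dose. She should analyze bacteremia and survival by sex, since males may be less protected and 24-hour lung counts can miss differences. A smaller ratio in mouse serum suggests a smaller benefit, although E345K will probably still lead at equal doses. Evidence for this pattern is limited, and the assay cannot set a protective dose, so the wild-type groups provide her check.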